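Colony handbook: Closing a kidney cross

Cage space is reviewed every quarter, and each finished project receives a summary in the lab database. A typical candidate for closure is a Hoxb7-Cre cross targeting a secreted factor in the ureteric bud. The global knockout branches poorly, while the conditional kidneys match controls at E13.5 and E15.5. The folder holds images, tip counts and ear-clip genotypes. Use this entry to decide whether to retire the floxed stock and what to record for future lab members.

1. Keep the stock until loss has been measured. Even a trusted early driver can spare cells that supply the whole bud, so normal kidneys cannot settle the question.

2. Quantify the floxed exon in bud cells sorted during branching. With a fraction p of alleles deleted, null cells make up between max(0, 2p − 1) and p. Thus, 80% deletion leaves 20–40% of cells with a working copy.

3. Cross to an independent bud driver, with Cre-only controls. A later line is acceptable, because it may delete this allele better and reveal a missed defect. Consider flox/null animals if deletion is partial.

4. Score the global knockout's traits at several stages, recording the fraction affected. Emphasize branches formed after Cre onset, since earlier ones may be spared.

5. Enter "no defect detected," with genotype and stages, and note that a requirement is not excluded. Future readers will take "dispensable" as final, so it requires verified, timely, near-complete loss, ideally with two drivers agreeing.

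Results elsewhere are mixed, so run these checks for each allele.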